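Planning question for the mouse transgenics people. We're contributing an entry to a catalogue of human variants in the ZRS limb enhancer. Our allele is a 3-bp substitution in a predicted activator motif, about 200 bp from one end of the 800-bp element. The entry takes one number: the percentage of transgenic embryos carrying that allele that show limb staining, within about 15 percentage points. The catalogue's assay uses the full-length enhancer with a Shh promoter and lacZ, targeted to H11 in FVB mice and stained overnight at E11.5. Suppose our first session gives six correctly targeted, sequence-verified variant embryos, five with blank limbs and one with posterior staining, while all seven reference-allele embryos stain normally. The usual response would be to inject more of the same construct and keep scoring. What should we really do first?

One stained embryo in six is 17%, with a 95% Wilson interval of roughly 3% to 56%, so I can't report it yet. Before using more mice, I want to know whether more embryos would estimate the right quantity.

The injected construct could have landed elsewhere, or a reference plasmid could have slipped in and produced the lone positive. But all six embryos are correctly targeted and sequence-verified, which also argues against the substitution being lost during integration. They belong in the denominator.

Next I wonder about what sits at H11. Targeted insertions can differ in copy number, and founders can be mosaic, so a weakened enhancer might cross the detection threshold in only some embryos. That could explain the split, and I would pursue it if we were claiming a mechanism or single-copy penetrance. But the catalogue asks for the percentage of transgenic carriers that stain in its assay, and that variation is part of the number. Selecting embryos by copy number or breeding a line would change what we measure.

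Could the blanks have arisen at collection or staining? Seven normal reference embryos out of seven make a general failure of the reporter, staging or reagents unlikely. Could the positive be overnight background? Posterior limb staining is where ZRS activity belongs, and damaging one activator motif need not abolish it, so I have no reason to discard that embryo.

That leaves sampling error. If the rate stays near 17%, about 25 embryos give an interval with a half-width near 15 points, but six embryos don't establish that rate. About 40 deliver that precision even at the least favourable rate of 50%.

I'm confident that nothing needs to come first. I would inject more of the same construct, verify and score as before until we have about 40 variant embryos including these six, and report the percentage.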